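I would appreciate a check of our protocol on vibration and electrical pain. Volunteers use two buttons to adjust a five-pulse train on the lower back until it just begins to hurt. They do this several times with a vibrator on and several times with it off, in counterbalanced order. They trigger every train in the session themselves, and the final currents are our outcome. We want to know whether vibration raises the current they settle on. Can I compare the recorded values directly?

Yes, use them as recorded. Self-adjusted thresholds cause trouble when they are reused for unpredictable, computer-delivered trials mixed with painful ones, where they can hurt much more than intended. Your volunteers trigger every train, and their settings are never carried into an imposed test, so control and anticipation are alike in both conditions. There is no reason to lower the target or remove pulses. Average each person's currents with and without vibration, run a paired comparison, and describe the result as an effect on self-adjusted pain threshold.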